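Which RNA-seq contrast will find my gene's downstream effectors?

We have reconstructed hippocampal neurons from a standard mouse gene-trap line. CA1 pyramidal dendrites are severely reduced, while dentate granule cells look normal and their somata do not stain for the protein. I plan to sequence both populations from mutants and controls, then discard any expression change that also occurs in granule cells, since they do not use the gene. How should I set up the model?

Best answer: Normal morphology in a gene-trap mutant can reflect leftover gene function. The coding exons usually survive, and splicing around the cassette may support one cell type while another fails badly. If granule cells also use your gene, your filter could discard the very effectors you want.

Settle that before sequencing. Cross males with an early, frame-disrupting floxed exon to Sox2-Cre females, backcross away Cre, and intercross. Verify protein loss by western blot with a validated antibody. Reconstruct both cell types in deletion, trap and wild-type mice at matched age and background. Some traps are true nulls, so also assay yours for correctly spliced transcript and full-length protein.

Unstained somata may hide dendritic or earlier expression. Check developmental single-cell data, or image entire neurons carrying a tagged allele.

Then sequence nulls and wild types, fitting genotype, cell type and their interaction while accounting for samples from the same mouse. If both populations are defective, prioritize shared changes. If granule cells remain normal, the interaction is a sensible place to start.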